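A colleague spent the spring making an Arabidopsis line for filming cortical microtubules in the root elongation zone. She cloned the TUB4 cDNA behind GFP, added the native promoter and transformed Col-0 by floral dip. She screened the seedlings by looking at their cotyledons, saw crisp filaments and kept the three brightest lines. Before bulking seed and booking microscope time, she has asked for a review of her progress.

She should rebuild the construct with Thr166 changed to alanine before bulking anything. Her cotyledons say little about her roots, because wild-type GFP-TUB4 enters microtubules in aerial tissues while remaining diffuse in root cells. That pattern belongs to the fusion protein, so another round of screening is unlikely to rescue it. Switching to 35S would cost her seedling growth and survival.

She can keep her N-terminal GFP and native promoter, of which about 1.5 kb suffices. The only edit is T166A, numbered from TUB4's own first methionine. It removes a candidate phosphorylation site and gives strong root labelling. An aspartate at that position will not do the job.

She should then screen about ten lines in the elongation zone itself, with her present plants as controls. She should count filaments per micrometre along a transect and verify them by antibody staining. Such lines reportedly grow normally, but the evidence is only descriptive, so she should check elongation, skewing and twisting against Col-0. Any catastrophe or shrinkage rates will need comparison with an independent marker.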